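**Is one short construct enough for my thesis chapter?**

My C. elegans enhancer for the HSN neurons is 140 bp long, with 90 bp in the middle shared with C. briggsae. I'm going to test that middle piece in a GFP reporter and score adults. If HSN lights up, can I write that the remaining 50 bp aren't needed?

Not from that alone. Also overwrite the left flank, the right flank and both with different sequence, keeping the total at 140 bp. Compare these and your core against the unaltered enhancer, counting HSN and other neurons separately.

Cutting and overwriting can disagree. For twk-16, cutting both flanks leaves dim target labeling plus many other neurons, while overwriting either kills expression. That's just one enhancer, so yours may differ. If your tests conflict, leave out "aren't needed" and do your mapping in the 140 bp version.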